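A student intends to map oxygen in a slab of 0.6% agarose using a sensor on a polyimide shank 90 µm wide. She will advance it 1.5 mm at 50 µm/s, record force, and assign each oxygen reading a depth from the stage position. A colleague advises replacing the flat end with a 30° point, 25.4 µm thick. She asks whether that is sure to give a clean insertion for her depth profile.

**What would happen with the flat end?**

It would open a conical crack, with force climbing to around tenfold that on a sharp tip. Penetration would fall well short of stage travel, so she would assign readings to depths the sensor never reached. Treating the climb as ordinary drag on a lengthening shaft would conceal that error.

**Will the recommended point work?**

Yes. With this material, gel, travel and speed, it cuts a straight crack at nearly constant force. That does not make stage travel an exact depth, and since outcomes differ among laboratories, she should confirm the behavior on her apparatus.

**What should she do before mapping?**

She should record several insertions and withdrawals in fresh gel, then film repeats with DiI (2 mg/mL in ethanol), using the images only if the forces are unchanged. Cones call for a sharper or thinner tip, with an eye on buckling. A substantial withdrawal pull, or rising force without cones, calls for trying lubrication and imaging again. Once cracks are straight, she should keep the tip and calibrate depth from its filmed position.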